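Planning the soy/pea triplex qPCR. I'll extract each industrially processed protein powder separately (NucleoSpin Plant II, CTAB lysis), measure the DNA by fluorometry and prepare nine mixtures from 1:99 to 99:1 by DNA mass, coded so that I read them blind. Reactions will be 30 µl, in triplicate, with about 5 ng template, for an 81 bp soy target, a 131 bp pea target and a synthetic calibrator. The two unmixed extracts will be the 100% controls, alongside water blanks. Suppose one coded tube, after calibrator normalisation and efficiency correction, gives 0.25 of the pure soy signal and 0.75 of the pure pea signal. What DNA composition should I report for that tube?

Your qPCR responds to intact, amplifiable target copies, whereas fluorometry responds to double-stranded DNA mass. Processing could separate the two considerably, especially for the longer pea amplicon, and the species also differ in target copies per nanogram. However, each signal is divided by that of the very extract used to make the mixture. If only a third of the pea targets are intact, that holds in both the mixture and the pure control, so the factor cancels.

Inhibitors need not cancel, because their concentration changes with the mixing ratio. The calibrator should correct shared inhibition, though, and about 5 ng in 30 µl usually carries little extract. To turn a true 50:50 mixture into your result, a residual effect would have to halve the soy signal while raising pea by half. Your independently measured fractions sum to 1.00, which makes such a distortion unlikely.

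If soy were absent, you would expect essentially no soy signal and a pea value near 1.0. Cross-reaction or contamination large enough to give 0.25 would be obvious in the soy channel of the pure pea control.

Report 25% soy and 75% pea by DNA mass, as measured by your fluorometry. That figure describes the DNA mixture, and converting it to powder or protein proportions would need separate calibration.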